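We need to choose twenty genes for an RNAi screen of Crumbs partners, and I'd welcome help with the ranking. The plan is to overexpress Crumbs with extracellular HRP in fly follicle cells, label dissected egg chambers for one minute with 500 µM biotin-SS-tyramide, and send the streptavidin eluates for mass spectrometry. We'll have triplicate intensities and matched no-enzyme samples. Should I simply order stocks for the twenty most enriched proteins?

Change the labelling before you rank anything. Crumbs is apical, and in follicle cells your recipe deposits biotin predominantly on the basement membrane, across the cell. You could spend the screen on distant matrix proteins. Enrichment over no-enzyme samples won't protect you, as that labelling also requires HRP.

Pilot a 30-minute incubation at 10 µM substrate, followed by one minute with 1 mM hydrogen peroxide. Try a 15-second reaction at 500 µM too. Don't compromise on 50 µM, which is still excessive apically. Stain Crumbs and biotin, image the full depth below detector saturation, and confirm that enzyme-free and substrate-free controls are blank. Scale up only when most biotin lies with Crumbs, and redo the titration if scaling up means using whole ovaries.

Milder reactions correct the location seen by confocal microscopy. What they do to recovery and proteomic specificity is less certain, so measure yield in a small pull-down and treat hits as candidates. Then choose your twenty from the proteins enriched under the condition that labels apically.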